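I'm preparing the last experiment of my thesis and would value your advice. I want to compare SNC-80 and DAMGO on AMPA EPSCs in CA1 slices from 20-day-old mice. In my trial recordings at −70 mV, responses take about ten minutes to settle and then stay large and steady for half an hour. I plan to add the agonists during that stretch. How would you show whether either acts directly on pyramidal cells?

Whole-cell recording washes out the polyamines that partly block calcium-permeable AMPA receptors, so EPSCs can swell even at −70 mV. Your large, steady responses may be a ceiling. Since δ agonists and tianeptine apparently work by removing the same block, you could miss a real effect.

Make fresh internal with 0.1 mM spermine, and silence GABA-A and NMDA receptors. From break-in, evoke a fifth of the maximal response every ten seconds. The average at minutes 10–15, divided by the first half-minute's average, should stay near one. Then apply 1 µM SNC-80 to an input with no prior LTP and read the effect after 10–20 minutes. An increase of roughly half is plausible, independent of disinhibition. Experience differs among labs, so mix in cells with your current solution. To test for postsynaptic G protein involvement, see whether 0.5 mM pipette GDP-βS prevents the increase.

Try 30 µM DAMGO the same way, but also in field recordings with and without GABA-A blockade. Whether µ agonists enhance directly is unresolved, as some only disinhibit where washout cannot occur.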